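Network analysis can test whether disease genes have distinctive interaction patterns. Comparing them with random genes usually exaggerates the difference, because disease genes concentrate in biological functions that have unusual patterns anyway. Controls drawn from the same functions give a fairer test.

Memory testing meets a related problem. A person who calls a lookalike picture "new" is credited with noticing a change, although failing to recall the original produces the same answer. In both fields, a group can score highly through a trait that nobody meant to measure.

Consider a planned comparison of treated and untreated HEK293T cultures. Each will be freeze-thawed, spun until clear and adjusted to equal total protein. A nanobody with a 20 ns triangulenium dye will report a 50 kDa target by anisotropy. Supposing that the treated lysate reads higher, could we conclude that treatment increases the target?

The comparison rests on one number with several inputs, and any input that differs between groups can pass for the intended one. Like the answer "new", slow tumbling doesn't reveal its cause. Nucleic acid content corresponds to gene function, an unmatched trait, since equal protein doesn't ensure equal DNA and RNA. If treated lysate carries more, it could show a false increase, probably through viscosity.

The conclusion must therefore wait. Matching alone, as with genes, is insufficient here, because even an equal background consumes assay range.

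Soluble DNA and RNA escape centrifugation and should be suspected before scatter or autofluorescence. Prepare both lysates with 5 mM MgCl2 and no EDTA, digest with a Benzonase-type nuclease for 90 minutes at 37 °C, and spin at 20,000 × g for 20 minutes. Subtract the reading of an irrelevant nanobody bearing the same dye. A difference that persists supports more target, provided that it exceeds a detection limit set with digested blanks.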